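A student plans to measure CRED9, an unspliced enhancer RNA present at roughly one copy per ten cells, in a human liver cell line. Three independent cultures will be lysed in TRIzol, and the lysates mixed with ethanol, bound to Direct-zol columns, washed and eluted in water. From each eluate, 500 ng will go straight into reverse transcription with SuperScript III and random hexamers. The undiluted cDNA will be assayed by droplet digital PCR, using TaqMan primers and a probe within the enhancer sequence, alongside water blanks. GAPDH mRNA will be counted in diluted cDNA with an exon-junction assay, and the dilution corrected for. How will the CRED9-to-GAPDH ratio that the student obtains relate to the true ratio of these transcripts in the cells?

Direct-zol columns bind nucleic acid straight from the TRIzol lysate. There is no chloroform phase separation to remove genomic DNA, so some normally elutes with the RNA unless it is digested, and this protocol has no DNase step. Because CRED9 is unspliced, its primers and probe recognise the genomic enhancer just as well as the cDNA. The GAPDH exon-junction assay largely ignores genomic DNA.

Could enough DNA come through to matter? Roughly, 500 ng of RNA represents 25,000 cells, containing 2,500 CRED9 transcripts but 50,000 or more copies of the enhancer DNA. Just 1% carryover would add about 20% to the count, and 5% would double it, even with perfect reverse transcription. Carryover of that order is quite plausible without DNase, and incomplete reverse transcription makes the imbalance worse.

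The measured CRED9-to-GAPDH ratio will therefore be too high, possibly severalfold, and much of the apparent enhancer RNA may be DNA. The water blanks will be clean because the DNA arrives with the sample, and the three cultures may agree well because they share the same bias.

The student should treat the RNA with DNase, remove or inactivate the enzyme, and run a matched reaction without reverse transcriptase for every sample. The CRED9 count can be taken as RNA only when it stands well above that control.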